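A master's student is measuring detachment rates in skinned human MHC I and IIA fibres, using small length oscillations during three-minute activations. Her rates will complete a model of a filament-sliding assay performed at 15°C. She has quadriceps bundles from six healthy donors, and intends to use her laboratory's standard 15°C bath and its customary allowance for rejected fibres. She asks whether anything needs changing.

**When is cool testing a mistake?** It misleads when the question concerns body temperature and fibres are cooled merely for protection. Both types usually tolerate three minutes at 37°C, given glutaraldehyde-fixed ends, a first activation at 15°C and tiny length changes.

**Does that problem arise here?** It does not. Her model describes an assay at 15°C, so that is the temperature she needs.

**How should she proceed?** She should run at 15°C as planned, testing n/(1 − e) fibres per type for n usable ones, where e is her laboratory's usual exclusion fraction.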